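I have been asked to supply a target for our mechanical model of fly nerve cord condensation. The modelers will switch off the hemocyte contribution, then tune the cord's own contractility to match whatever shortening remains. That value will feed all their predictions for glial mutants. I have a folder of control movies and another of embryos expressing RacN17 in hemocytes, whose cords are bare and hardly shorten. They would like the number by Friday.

If I send the RacN17 value, the fit will say that the cord can do almost nothing alone. But where are the hemocytes in those embryos? They are in the head, still laying down collagen IV. That condition brings herniated guts, distorted cords and a worse block than having no hemocytes. The model would interpret the damage as weak contractility, and every glial prediction would inherit the mistake.

I need embryos in which the cells are gone. I can't rescale the existing movies, because the evidence for this bias is slim and gives only its direction.

First, I'll get a serpent allele that prevents hemocyte formation, with a GAL4-independent cord label and a marked homolog for recognizing siblings. Early hemocyte expression of hid is my fallback, though I'd have to establish that it works.

Second, I'll stain a parallel batch at stages 13–14 and again later, counting cells across the entire embryo. The head matters most, since a bare cord looks the same either way. I'd also like to see reduced cord collagen with no anterior pileup. Survivors would mean strengthening the killing or warning that we probably understate dependence.

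Third, I'll score herniation, kinks and severing from the first frame to the last, record how often they occur, and keep those embryos in their own analysis.

Fourth, I'll follow length and tail position every three minutes from stage 15. The modelers need age-matched curves for both the fast three hours and the slower nine.

Finally, I'll compute S = (initial length − final length)/initial length. Their target is S(depleted), and the share lost is 1 − S(depleted)/S(control). I'll label it as loss of hemocytes, since corpse clearance disappears along with the collagen supply. Plotting the old movies beside the new ones will let me check the bias myself.

On Friday they can have the control curves and a crossing schedule.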